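Fusing small vesicles inside oil-suspended droplets is meant to build larger ones from a chosen lipid recipe. Yet I read that some lipids are retained poorly, perhaps escaping into the oil, so the product's composition differs from the recipe.

Counting bacteria on rinsed roots is meant to rank colonizers, but washing strips off the thick growth of clumping strains, which then score too low. Both procedures select among the very things whose proportions matter.

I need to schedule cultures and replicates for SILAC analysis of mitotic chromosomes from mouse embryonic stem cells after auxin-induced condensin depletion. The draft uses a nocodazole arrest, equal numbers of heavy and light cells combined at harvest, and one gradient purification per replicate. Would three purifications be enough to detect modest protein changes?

Each replicate would pass through the same potentially selective step, and repetition can't average away a consistent loss. Depleted chromosomes could be my vanishing lipid or sheared biofilm, giving reproducible but false decreases. In chicken cells their recovery is roughly halved, probably through fragility, and histone normalization alone may not help. For mouse cells I need a pilot of DNA yield per mitotic cell.

If yields differ, I'll grow extra depleted cells and book about three separate isolations per condition for each pooled comparison. I'll combine equal DNA masses by PicoGreen, check histone balance, and then normalize to H4. Modest changes must recur in independent pools, so three replicates would mean about eighteen isolations.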